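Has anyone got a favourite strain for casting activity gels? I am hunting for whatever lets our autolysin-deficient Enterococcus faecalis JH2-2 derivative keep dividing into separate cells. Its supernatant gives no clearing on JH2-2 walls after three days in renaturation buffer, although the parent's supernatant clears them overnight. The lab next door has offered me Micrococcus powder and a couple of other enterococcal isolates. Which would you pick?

I would pick JH2-2 carrying the ΔponA ΔpbpF ΔpbpZ deletions. Its walls are less cross-linked, so limited cutting is more likely to produce clearing, whereas another isolate's walls may suit your enzyme poorly. Embed autoclaved exponential-phase cells at about 0.2% weight/volume. Make one gel with unstripped cells and another with cells stripped in trichloroacetic acid and washed, as losing wall polymers can destroy or increase activity. The precedent is only one enzyme, so compare identically prepared parental cells, and never treat an empty lane as proof of absence.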